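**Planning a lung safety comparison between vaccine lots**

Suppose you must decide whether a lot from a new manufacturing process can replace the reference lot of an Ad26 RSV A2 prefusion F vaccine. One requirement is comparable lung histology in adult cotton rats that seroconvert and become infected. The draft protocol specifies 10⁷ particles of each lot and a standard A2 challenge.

**Problem to expect:** Both lots will leave almost no seropositive animals with culturable lung virus. Matching histology would then say nothing about the infected animals specified in the requirement.

**What falls short:** Reducing the vaccine dose is insufficient while the challenge remains A2. Multiplying that challenge by ten also fails and tends to raise alveolitis across vaccinated and control groups. Changing only the strain rarely helps at 10⁶ particles or more.

**Correction:**

1. Give each lot once intramuscularly at 2×10⁵ particles, near the threshold for seroconversion.
2. Determine antibody status at week 7, then deliver 10⁵ pfu of RSV B Wash 18537 intranasally.
3. Take lungs on day 5 for plaques and histology.
4. Compare lots within the seropositive infected category, alongside mock-vaccinated, previously infected and formalin-inactivated RSV controls.

Retain a wide spread of doses and score protected lungs as well, given reports of enhanced disease in culture-negative animals. Approximately half the low-dose animals should qualify, so for ten per lot, amend the protocol to include at least twenty per lot at that dose.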